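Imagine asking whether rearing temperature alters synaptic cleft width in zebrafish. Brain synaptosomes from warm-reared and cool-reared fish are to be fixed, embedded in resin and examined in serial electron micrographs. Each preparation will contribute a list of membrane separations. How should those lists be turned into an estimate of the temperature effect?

Begin with what homogenization leaves behind. An isolated terminal may carry an open fragment of its partner's membrane or a sealed postsynaptic compartment. For one adult rat hippocampal protocol, viewed by cryo-electron tomography, the first kind has clefts roughly 30% wider than intact cultured synapses, and the second is near the cultured width. For fish in resin, the gap is an unknown to be measured.

Let s be the mean sealed width, s + g the mean open width, and f the fraction of terminals that are open. Averaging everything gives

m = (1 − f)s + f(s + g) = s + fg.

The difference between warm and cool groups is therefore

Δm = Δs + Δ(fg).

If both groups share the same gap, this becomes Δm = Δs + gΔf. The second term can produce an apparent temperature effect when neither class changes at all. It requires only a nonzero gap and different proportions of open terminals. Measuring more profiles does not shrink it, but comparing within a class eliminates f. The procedure follows from that.

1. Trace each postsynaptic membrane through the sections and classify it before measuring.
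2. Hold buffer, embedding and membrane landmarks constant. Take about ten widths per class from each preparation, aiming for three preparations per temperature.
3. Estimate g in every preparation. If it is regularly several nanometers, the open width should not represent the living synapse. If it is near zero, do not import the rat excess.
4. Calculate the temperature difference separately for the two classes.

Finally, write s = t + b, where t is the intact width and b is any isolation shift common to both classes. Since b cancels from g, finding it requires intact brain embedded and measured identically.

For these fish, report the two within-class differences, and embed intact brain from each temperature alongside the pellets.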